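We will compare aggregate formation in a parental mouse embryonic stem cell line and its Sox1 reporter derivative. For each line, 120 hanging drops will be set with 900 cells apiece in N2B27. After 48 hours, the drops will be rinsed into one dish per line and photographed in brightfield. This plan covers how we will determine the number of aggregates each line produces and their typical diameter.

A hasty report of 120 similar aggregates per line, each founded by 900 cells, would understate the number, possibly severalfold, and exaggerate size and uniformity. One aggregate per drop is the expectation for serum with LIF. N2B27 drops at this density typically contain several of unequal size. The evidence is only qualitative, so we will measure the number for each line.

1. Just before rinsing, we will photograph ten intact drops and calculate k, the mean aggregates per drop.
2. Predicted yield will be 120 × k × the fraction recovered. Average founding cell number will be at most 900/k.
3. These photographs will determine magnification, field count and debris cutoff. Small aggregates will stay in the dataset, since removing them would inflate the typical diameter.
4. We will compare each dish count with its prediction. A large deficit will prompt checks for loss, fusion and excessive filtering, even if the count is close to 120.

The lines will be compared on counts per drop and complete diameter distributions.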